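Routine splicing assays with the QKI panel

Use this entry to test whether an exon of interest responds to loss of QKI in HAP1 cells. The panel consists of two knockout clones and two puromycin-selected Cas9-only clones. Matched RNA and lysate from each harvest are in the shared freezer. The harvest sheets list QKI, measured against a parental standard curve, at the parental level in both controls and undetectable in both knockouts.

Run the standard comparison of knockouts with controls. Selected controls cause trouble when they carry much less protein than the line they came from, because only very sensitive exons may then differ. The harvest sheets show parental amounts in these samples, so there is no need to screen for replacement controls.

1. Take RNA from three harvests of all four clones. Separate harvests capture culture variation, and separate clones expose individual quirks.

2. Amplify across your exon by RT-PCR, stopping before the plateau, because saturated reactions can distort isoform ratios.

3. Run several established QKI targets alongside it, to show that the assay can detect a real shift.

4. Calculate included/(included + skipped) from molar product amounts, so that a change in transcript abundance is not mistaken for a change in splicing.

5. Report the difference between genotypes with its uncertainty. If the known targets move and your exon clearly does not, record little effect of QKI knockout under these conditions. Acute depletion can address the separate question of whether the knockouts have adapted.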